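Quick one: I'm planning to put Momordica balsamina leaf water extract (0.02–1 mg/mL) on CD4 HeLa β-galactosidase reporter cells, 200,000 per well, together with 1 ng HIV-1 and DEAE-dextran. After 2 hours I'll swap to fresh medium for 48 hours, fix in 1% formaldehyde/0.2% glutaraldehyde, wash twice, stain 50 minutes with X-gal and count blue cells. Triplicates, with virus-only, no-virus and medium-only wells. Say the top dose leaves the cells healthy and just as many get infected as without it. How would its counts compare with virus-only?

Your readout depends on an enzyme, and leaf extracts contain polyphenols and other compounds that can inhibit enzymes. If this one inhibited β-galactosidase, infected cells could stay pale and the extract would look antiviral. For that to happen, though, enough inhibitor would have to be present during staining.

Your timing makes that very unlikely. The extract comes off at 2 hours, whereas the reporter is induced only after the virus has reverse transcribed, integrated and made Tat, which takes roughly half a day or more. The enzyme you stain for is therefore made well after the medium change. Any residual extract is diluted in fresh medium for 48 hours, then reduced further by fixation and two washes before the X-gal goes on. An inhibitor would have to stay inside the cells throughout and keep disabling newly made enzyme. You are also counting blue cells, so a modest loss of activity would mostly make them a little paler without removing them from the count.

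With healthy cells and the same number infected, the top dose should give essentially the same count as virus-only, about 100%, within the scatter of your triplicates. The no-virus wells should show at most an occasional background blue cell, and the medium-only wells should be blank.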